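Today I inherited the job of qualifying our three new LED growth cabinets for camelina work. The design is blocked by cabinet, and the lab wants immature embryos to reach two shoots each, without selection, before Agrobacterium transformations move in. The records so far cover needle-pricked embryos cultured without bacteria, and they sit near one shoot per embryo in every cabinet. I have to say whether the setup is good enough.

I must add embryos that are pricked and then immediately inoculated with live Agrobacterium before I fail any cabinet. Together these treatments can yield over twice what pricking does, although inoculation by itself may add nothing. Our bacteria-free figure therefore cannot stand as the best case.

Each cabinet gets three dishes of 20 such embryos, plus matching pricked-only and pricked, mock-inoculated dishes, with Timentin throughout shoot culture and no hygromycin. Because the increase is not well established, I will pass cabinets only on the combination's measured shoots per starting embryo at week ten.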